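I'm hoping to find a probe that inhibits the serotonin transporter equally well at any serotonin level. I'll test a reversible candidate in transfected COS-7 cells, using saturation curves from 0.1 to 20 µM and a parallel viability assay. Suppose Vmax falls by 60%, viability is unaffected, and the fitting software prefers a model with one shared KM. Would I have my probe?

With viability intact, you could dismiss cell death as the reason for the lower Vmax. Consider, though, what it means when a simpler model wins: the data may just be too noisy to support the extra parameter. That matters whenever substrate rearranges its own carrier, because an inhibitor can profit from the rearrangement while leaving only a faint mark on KM.

Serotonin crowds the transporter into its inward-facing state. If your candidate binds best there, the software could still choose a shared KM, and your supposedly constant probe might be three times as potent when serotonin is high.

You would still have only a candidate, since that fit doesn't demonstrate independence from serotonin. Measure the property you want by collecting full concentration-inhibition curves on the same day, far below, near and well above KM. For a KM around 2 µM, use 0.1, 2 and 10 µM. Hold preincubation constant and use initial rates. Accept the probe as purely noncompetitive only if the ratio of the two extreme IC50 values is close to 1, with confidence limits that exclude any shift large enough to matter to you.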